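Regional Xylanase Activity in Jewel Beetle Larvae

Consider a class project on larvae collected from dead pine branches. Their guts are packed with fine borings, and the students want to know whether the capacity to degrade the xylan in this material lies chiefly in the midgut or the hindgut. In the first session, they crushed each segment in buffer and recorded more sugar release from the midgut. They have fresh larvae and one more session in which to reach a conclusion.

The second session should measure the gut contents apart from the tissue around them. Most of a midgut's xylanase may belong to its wall, where it probably has no access to borings inside the peritrophic membrane. A crushed midgut can thus outscore a hindgut that actually exposes the wood to more enzyme.

Working with weighed larvae, students should open each region in cold buffer at its luminal pH, cut any peritrophic membrane, and wash out the borings without scraping. Walls and contents go into different tubes before disruption. After centrifugation, both the supernatant and a mild detergent extract of the pellet are assayed against blanks, because enzymes cling to wood.

Each rate is multiplied by extract volume over assayed volume and divided by larval mass. Adding the two extracts, and then the hindgut's parts, gives the luminal totals to compare. Wall values are listed separately.

A reversal is not guaranteed, as the supporting evidence is narrow. If the contents hold a similar fraction of the activity in each region, the first session's ranking stands.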